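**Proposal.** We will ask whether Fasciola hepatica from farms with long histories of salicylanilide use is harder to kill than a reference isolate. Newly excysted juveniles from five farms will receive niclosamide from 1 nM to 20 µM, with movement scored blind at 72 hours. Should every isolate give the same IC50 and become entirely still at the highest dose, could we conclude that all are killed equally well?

**Review.** The measurement concerns an earlier and more easily reached state than the conclusion does. Samples can agree perfectly on such a sign while differing in everything that follows, and the sign will make the outcome look better than it is. Algae kept in darkness illustrate this: their fluorescence ratio can resemble that of active cells even when no photosynthetic electron transport is detectable.

In your design, identical paralysis could hide quite different survival. You might declare all five isolates fully killed when many juveniles in each were alive.

The high top dose offers no protection. Immobile juveniles can survive three days of niclosamide at about a thousand times its motility IC50, so the proposed result would establish only similar motility inhibition. Please follow the final reading with three warm washes, then 20 minutes in fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL), at 37°C in the dark. Include solvent controls and a killing control, such as 40 µM triclabendazole for 72 hours on a susceptible strain. Compare isolates by the proportion staining viable, and reserve "killed" for deaths confirmed that way.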